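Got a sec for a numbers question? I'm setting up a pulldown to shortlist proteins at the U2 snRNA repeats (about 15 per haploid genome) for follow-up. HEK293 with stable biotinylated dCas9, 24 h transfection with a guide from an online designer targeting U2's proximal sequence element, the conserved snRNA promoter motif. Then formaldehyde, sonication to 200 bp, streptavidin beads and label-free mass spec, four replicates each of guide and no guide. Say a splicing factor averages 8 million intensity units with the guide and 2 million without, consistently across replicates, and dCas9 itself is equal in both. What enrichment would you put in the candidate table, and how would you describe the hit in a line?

Eight million over two million is fourfold enrichment, or a log2 fold change of 2. With consistent replicates and equal dCas9 recovery, there is no bait correction to make.

The word "conserved" makes me wonder whether the guide also pulls down U1 or other snRNA promoters. However, the proximal sequence element is a fairly loose consensus, so sharing the motif doesn't mean sharing a guide target. Strong binding needs a suitably placed PAM and a good match next to it, and guide designers normally flag close matches. dCas9 does bind some partial matches, usually more weakly, while your intended site has about 15 perfect copies per haploid genome. Other loci could contribute, which is something the follow-up will resolve, but that is no reason to discount a reproducible hit on a shortlist.

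I'd enter 4.0-fold (log2 = 2) and write: "Splicing factor consistently enriched fourfold with the U2-targeting guide over no guide (n = 4 each, equal dCas9 recovery); candidate for association with the U2 repeats."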